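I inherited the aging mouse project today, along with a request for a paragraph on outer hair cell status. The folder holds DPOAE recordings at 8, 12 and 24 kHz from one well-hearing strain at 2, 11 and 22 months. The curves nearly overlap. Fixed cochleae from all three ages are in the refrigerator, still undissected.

I am tempted to write "little loss," but I could get these curves with half or even three quarters of the cells gone locally. I trust the lower frequencies least, since the apex can empty first. So I need those cochleae. I will stain whole mounts with phalloidin and anti-myosin VI, then count outer hair cells in 100 micrometer fields along the spiral, including each tested place. I will express each density as a percentage of the two-month mean there. Until then, my paragraph can only say that amplitudes held and substantial loss is not excluded.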